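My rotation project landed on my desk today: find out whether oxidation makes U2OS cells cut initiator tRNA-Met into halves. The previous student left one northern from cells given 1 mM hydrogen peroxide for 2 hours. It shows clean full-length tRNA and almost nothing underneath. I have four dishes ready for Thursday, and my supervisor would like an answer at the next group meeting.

I cannot read that blank as a no. Abundant halves require both RNase release from the inhibitor RNH1 and oxidative inhibition of RTCB, the ligase that probably repairs the nicks. Peroxide inhibits RTCB but leaves the RNases bound. Arsenite only releases them, and its cleavage survives N-acetylcysteine (NAC), so it would not settle the question either. Menadione does both, and NAC abolishes its effect.

Thursday's dishes will therefore get vehicle, 100 µM menadione, 5 mM NAC, or both compounds for 2 hours. I'll blot the RNA for 5′ halves of initiator tRNA-Met and tRNA-Gly-GCC, looking for strong bands that NAC removes. Then I'll probe for precursor tRNA-Tyr fragments, which mark stalled RTCB. The old membrane deserves that probe too, since fragments without halves would suggest that the peroxide worked but nothing was freed to cut.

Labs differ in what they see, so I'll trust this pattern only once it repeats here. Because NAC can react with menadione itself, I'll also confirm rescue with a non-thiol antioxidant.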